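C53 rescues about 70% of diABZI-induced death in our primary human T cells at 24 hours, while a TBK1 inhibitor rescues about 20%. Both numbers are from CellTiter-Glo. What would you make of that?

My best bet is that death depends mainly on STING's proton channel, which C53 blocks, with a smaller contribution from TBK1. However, CellTiter-Glo measures ATP, so the rescue could partly reflect restored metabolism or proliferation.

- Count live cells at 24 hours using Annexin V, a viability dye and counting beads. Use at least three donors, with each inhibitor alone as its baseline, since C53 is itself a STING agonist.
- Blot pSTING and pIRF3 at two hours. Both should persist with C53 and vanish with the TBK1 inhibitor. Incomplete inhibition could explain the 20%.
- C53 given before or with diABZI can trap STING before the Golgi despite intact phosphorylation. This may not hold in T cells, so stain STING and GM130, and test whether C53 still rescues when added after Golgi arrival.
- Combine the inhibitors, since near-complete rescue would suggest separate contributions.

If the counts agree, test a channel-impaired mutant in STING knockout T cells before claiming the mechanism, because even delayed C53 may have other effects.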